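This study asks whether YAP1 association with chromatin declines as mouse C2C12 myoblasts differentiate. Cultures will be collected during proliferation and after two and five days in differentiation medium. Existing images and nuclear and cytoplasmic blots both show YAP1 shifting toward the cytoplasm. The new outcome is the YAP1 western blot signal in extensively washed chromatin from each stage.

Localization will still be assessed by ordinary fractionation. The chromatin outcome will use cells crosslinked before lysis, because harsh washing can dislodge YAP1 and conceal stage differences without affecting histones.

Rinsed monolayers will receive fresh DSP crosslinker (1 mM in PBS, 30 minutes, room temperature), then Tris pH 8.0 (about 30 mM, 15 minutes). Following rinsing, extraction will use nonreducing detergent buffer with 6 M guanidine hydrochloride, protease inhibitors and RNase. Pellets (15,000 × g, 10 minutes, 4°C) will undergo five PBS washes.

Since pelleting does not demonstrate binding, samples will be sonicated in guanidine-free buffer, digested with titrated micrococcal nuclease (2 mM CaCl₂, 30 minutes, 37°C), and centrifuged (20,000 × g, 30 minutes). Both fractions will be heated in LDS with DTT (70°C, 10 minutes).

Released YAP1, possibly only half the total, will be compared per cell equivalent, with H3 checked in corresponding pellets.

Support is chiefly qualitative and from human cells, and laboratories report inconsistent washout. Interpretation will therefore require DSP-free controls, actin depletion and comparison with matched immunofluorescence.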